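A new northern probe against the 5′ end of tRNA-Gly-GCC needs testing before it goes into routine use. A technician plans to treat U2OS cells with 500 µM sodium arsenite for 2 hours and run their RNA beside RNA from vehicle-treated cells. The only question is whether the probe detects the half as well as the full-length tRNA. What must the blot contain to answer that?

Work backward from the band. Its intensity is roughly the amount of half loaded, multiplied by the fraction retained on the membrane, multiplied by the efficiency of detection. To test the last factor, you need the first two to be comfortably above zero. The reason the tRNA was cut appears nowhere in that product.

That reason does matter when someone wants to attribute cleavage to oxidation. In U2OS cells, the antioxidant N-acetylcysteine blocks the halves induced by menadione but leaves those induced by arsenite, although findings vary among labs and anyone making such a claim should test their own cells. Here the technician is asking only about detection. Arsenite produces halves in this line, so it supplies what the test needs.

The procedure follows from the three factors.

1. To supply halves, treat one dish with 500 µM arsenite for 2 hours, with a vehicle dish alongside. Extract total RNA by a method that retains small RNAs.
2. To distinguish halves from their parent, run equal amounts of RNA on a denaturing urea polyacrylamide gel with a small-RNA ladder. Stain the gel to confirm even loading and intact RNA.
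3. To retain both species, transfer to a positively charged nylon membrane and crosslink.
4. To test detection, hybridize the probe, wash, and take short and long exposures. Only a small share of the tRNA is cleaved, so the half will be much fainter than its parent.
5. Look for full-length tRNA at a little over 70 nucleotides in both lanes, and for a band at roughly 30 to 35 nucleotides that is stronger after arsenite.

The full-length band shows that the probe hybridizes, and the induced short band shows that it detects the half. Go ahead with arsenite as the positive control, and accept the probe if both bands appear.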